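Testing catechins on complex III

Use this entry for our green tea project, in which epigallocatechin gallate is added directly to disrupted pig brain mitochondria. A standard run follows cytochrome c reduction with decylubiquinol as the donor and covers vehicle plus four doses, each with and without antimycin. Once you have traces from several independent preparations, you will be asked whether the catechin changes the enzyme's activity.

A report containing only subtracted rates can mistake faster background chemistry for a slower enzyme. Redox-active catechins may compete for the substrates, so even a same-dose blank can misrepresent the background during turnover.

1. Record the initial total rate T, the antimycin rate B and S = T − B, because S alone hides its origin.
2. Compute changes from each preparation's vehicle, with confidence intervals across preparations, because ΔS = ΔT − ΔB reveals the background's share.
3. Put all three dose curves in the main figure in matching absolute units, so that their movements are comparable.
4. Decide which moved, because your conclusion depends on it. T falling alone supports inhibition, B rising alone suggests interference, and both together may mean both. Wide intervals cannot show that T held.
5. If B rises, test the catechin without mitochondria on each substrate and on both, to detect direct reactions. A bypass needing mitochondrial material will escape this test.
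6. Measure oxygen consumption before discussing catalysis, since side reactions can conceal inhibition.
7. When B explains the loss, report possible nonspecific electron transfer, because inhibition has not been shown.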